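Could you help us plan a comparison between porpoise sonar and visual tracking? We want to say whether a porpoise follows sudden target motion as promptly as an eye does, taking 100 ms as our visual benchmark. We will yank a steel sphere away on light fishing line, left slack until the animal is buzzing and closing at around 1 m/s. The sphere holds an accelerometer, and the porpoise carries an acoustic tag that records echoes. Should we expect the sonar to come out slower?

The usual approach starts the clock at the accelerometer's first signal, which may be before the porpoise has anything to hear. On a slack line, that signal can lead the echo range reversal by about 100 ms, and porpoises slow their clicking about 100 ms after the reversal. The same behaviour could therefore match your benchmark or look twice as slow. The lead is not well documented, and it could reflect either unnoticed tightening and turning or early movement that the animal detects. Here is my plan.

1. Synchronise the devices. Apply a 100–250 kHz bandpass, extract the Hilbert envelope and stack click-aligned stretches into an echogram.
2. Retain trials where the sphere moves faster than the approach, producing a V. Note accelerometer onset, the point where echo range or level first leaves its trend, and the V's apex.
3. Set the apex to zero. From −500 to +500 ms, find the fraction of inter-click interval changes that are increases in each 50 ms bin.
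4. Draw 1,000 random pairs of trials, imposing one member's delay from buzz start to zero on the other's buzz. Call the response the first bin where more than 95% of observed fractions exceed these chance values, and tabulate its delay from all three points.
5. Since your claim hangs on one latency, compare the points over 10–20 pulls. If the lead is large, run a few trials that just tighten the line. If they elicit more responses than no-pull trials, remove that cue or carry a range into the comparison.
6. Provided tightening is ignored, use the apex and state the lead when the echo keeps its trend until just beforehand. If it leaves the trend well ahead, use that earlier point.

Call the sonar slower only if the latency so chosen, or the whole range, clearly exceeds your benchmark given the 50 ms bins. If it straddles the benchmark, report the ranking as unresolved.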